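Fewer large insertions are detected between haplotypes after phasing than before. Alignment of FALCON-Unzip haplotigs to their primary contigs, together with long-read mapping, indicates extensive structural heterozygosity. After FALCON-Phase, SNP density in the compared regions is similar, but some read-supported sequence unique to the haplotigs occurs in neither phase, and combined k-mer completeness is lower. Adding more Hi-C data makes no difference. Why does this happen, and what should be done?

Most likely FALCON-Phase is trimming your haplotigs. Default placement keeps only each haplotig's aligned span, so ends carrying haplotype-specific sequence are discarded when the contigs are minced into phase blocks. Well-aligned regions keep their SNPs, and extra Hi-C cannot help because it only assigns existing blocks to phases.

A second possibility is that whole haplotigs went unplaced, or were filtered out as nested or overlapping. Less likely, purging or renaming between the two programs removed haplotigs or broke their link to a primary.

To tell these apart, compare total minced length with the combined input, counting unplaced haplotigs separately. Then trace about twenty missing insertions through the input FASTA, placement file, minced FASTA and final phases. Absence from the input points to preprocessing, and a position outside the placed span confirms trimming. A missing placement points to alignment, unless another haplotig occupies that interval, which suggests overlap filtering. If the insertions survive mincing, examine the output step and any later polishing.

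For trimming, edit the script that converts alignments into placements to report each placed haplotig's start as zero and its end as its full length, still using the alignment to locate it on the primary. Chaining alignments cannot rescue sequence beyond the outermost match. For unplaced haplotigs, realign with settings that bridge longer gaps, or use minimap2 and merge collinear alignments. Resolve overlaps in favour of the read-supported haplotig, restore any missing inputs, and rerun from placement. Test a few affected contigs first. Success means the insertions return and combined k-mer completeness approaches that of the Unzip primaries plus haplotigs. Retained ends may still be misplaced or misphased, so check important ones with spanning reads.

Call differences by aligning the unzip-style haplotigs to the phased primary assembly. Pseudohaplotypes copy primary sequence wherever a haplotig is lacking, making those regions look homozygous.

If the rerun fails, keep the haplotigs intact and assign them using SNPs phased with HapCUT2 from long reads and Hi-C. With fresh DNA, HiFi and hifiasm in Hi-C mode avoid this placement step altogether. Meanwhile, call structural variants from the Unzip assembly, confirm them with spanning reads, and release omitted haplotigs as alternate sequence.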